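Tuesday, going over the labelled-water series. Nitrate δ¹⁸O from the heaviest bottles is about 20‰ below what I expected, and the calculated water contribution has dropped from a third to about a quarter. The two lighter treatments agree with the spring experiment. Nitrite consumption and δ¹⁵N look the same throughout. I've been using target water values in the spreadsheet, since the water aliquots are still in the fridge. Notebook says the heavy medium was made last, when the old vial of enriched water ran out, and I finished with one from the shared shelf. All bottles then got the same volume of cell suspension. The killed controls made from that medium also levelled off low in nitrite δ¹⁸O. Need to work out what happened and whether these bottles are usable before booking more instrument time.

Most likely the heavy medium was less enriched than its target, because the shelf vial was a lower grade or had been diluted. With a third of the nitrate oxygen coming from water, a 20‰ shortfall means water about 60‰ low, and using the target value would produce the apparent drop to a quarter. The killed controls point the same way, since their plateau follows the water without any biology. The cell suspension went into every bottle, so it is unlikely to explain this alone.

First I'll measure the fridge aliquots from all three treatments, diluting the heavy ones by weight with known water if they exceed the standards. I'll also check the shelf vial's label and my recorded volumes. Meanwhile, the control plateau minus roughly 14‰ gives a rough water value, provided it really reached equilibrium.

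If the water is about 60‰ low, I'll put measured values in throughout and refit. A slope back near a third means the bottles are usable as a less enriched treatment, with no reruns needed.

If the water is on target, the next suspect is scale compression in the nitrate and nitrite analyses, so I'll rerun a few heavy samples with enriched standards. I'll hold off booking until the water is measured, use the two lighter treatments for now, and flag the shelf vial.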